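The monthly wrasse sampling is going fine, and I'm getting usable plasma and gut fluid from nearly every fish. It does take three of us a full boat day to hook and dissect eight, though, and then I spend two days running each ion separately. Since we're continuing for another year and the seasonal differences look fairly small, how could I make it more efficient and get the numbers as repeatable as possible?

Your biggest saving is to measure the ions together, in a few large batches. The sampling works, so I would change little about capture midway through a seasonal series.

1. Send samples for ICP-OES, which gives sodium, potassium, calcium, magnesium and total sulfur from one dilution. Typically, 20 to 50 µL diluted 100 to 200 times in 2% nitric acid is enough, with chloride titrated separately. Ion chromatography is better if you need true sulfate or already have access to it.
2. Freeze aliquots in gasketed tubes at minus 80 °C and randomise months across runs, so assay drift cannot mimic a season. Measure pH, total carbon dioxide and osmolality fresh, and spin gut fluid before freezing or acidifying, because carbonate precipitates distort calcium and magnesium.
3. Make pooled plasma and gut fluid controls now, and run them every ten samples. Dilute by weight and aim for about 2% variation or less for sodium and chloride. Run about 20 samples by both old and new methods to connect the years.
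4. Keep site, time of day, gut segment and time to bleeding constant, ideally bleeding within three minutes of hooking. Record temperature, salinity, size, sex, maturity and gut fullness, since these can rival a small seasonal effect.
5. Prepare a labelled tube kit for each fish, with dry lithium heparin syringes to avoid dilution. With one person fishing and the same person always dissecting, two may be enough if boat rules allow.
6. If catching is the slow part, try wrasse pots on short soaks, with bait enclosed so it stays out of the gut. Compare them with hooking on two or three trips before switching, and expect poorer winter catches.

Before cutting fish or trips, use your existing variance in a power calculation. Eight fish per month only reliably detects differences of about 1.5 standard deviations between two months, so fitting one seasonal curve across all dates will make better use of them.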